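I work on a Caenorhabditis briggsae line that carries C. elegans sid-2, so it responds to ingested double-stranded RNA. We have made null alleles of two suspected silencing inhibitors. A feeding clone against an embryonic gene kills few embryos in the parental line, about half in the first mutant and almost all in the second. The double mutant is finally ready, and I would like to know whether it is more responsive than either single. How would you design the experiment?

You need to weaken the food until your second mutant has room to get worse, and that may take very little dilution. The clone hardly affects the parental line, so even this mutant may be just past the knockdown needed to kill an embryo. A series of 100%, 50%, 25% and 10% could give you one saturated condition and three blank ones.

1. Grow RNAi and empty-vector bacteria and match their densities. For each millilitre of mixture, use 1,000, 850, 750, 670 or 500 µL of RNAi culture, making up the rest with vector.

2. Feed these to the second mutant and score the fraction of unhatched embryos. Include the double if you have enough plates.

3. Pick the strongest mixture that leaves roughly 5–20% lethality in that single mutant. You are looking only for a rise, so there is no need to find the halfway point.

4. If lethality collapses between neighbouring mixtures, try the weaker one on the double or test an intermediate. Go below 50% only if lethality is still high there.

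5. Run both singles and the double on one batch of plates, because small dose differences matter on a steep curve. Give each genotype vector-only plates to reveal its own lethality, and avoid high temperatures. If all strains come out near zero or near 100%, adjust the dose and repeat.

6. Confirm any enhancement with a second, inherently weak clone against another gene. Because both alleles are null, a double that exceeds both singles would support separate pathways.

These proportions are extrapolated from very limited evidence in C. elegans. Your species and induction conditions may move the window, so let the pilot decide. If you later use a clone that fully affects the parental line, a wide series would be sensible for that one.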